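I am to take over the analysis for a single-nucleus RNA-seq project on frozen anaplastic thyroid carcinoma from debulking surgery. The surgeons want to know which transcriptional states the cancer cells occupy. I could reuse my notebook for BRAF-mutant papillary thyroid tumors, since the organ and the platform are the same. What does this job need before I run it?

The line I must revisit is the 5% mitochondrial cutoff. BRAF-mutant papillary cancers show little high-mitochondrial signal, so it did no obvious harm there. Some anaplastic tumors, however, have most of their nuclei in a high-mitochondrial cluster, and the presumed cancer cells can sit mainly inside it. I could end up describing tumor states from a few leftovers. Good RNA integrity won't rule that out.

I'll still require a RIN of 7 or more, clean up ambient RNA, remove doublets and keep my gene and UMI minimums. The mitochondrial limit goes to 50%. I know that holds on to the cluster, even though I have no comparison showing it beats a lower number.

Next I'll regress mitochondrial content in SCTransform, cluster, and subcluster the high-mitochondrial group. I need several markers per lineage, since stray thyroglobulin can fake thyroid identity and anaplastic cells can pass for fibroblasts. I won't write "dying" on any label.

Anything with few genes, little intronic signal and no lineage gets dropped. Everything else stays, and I'll define states from all the tumor nuclei I identify.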